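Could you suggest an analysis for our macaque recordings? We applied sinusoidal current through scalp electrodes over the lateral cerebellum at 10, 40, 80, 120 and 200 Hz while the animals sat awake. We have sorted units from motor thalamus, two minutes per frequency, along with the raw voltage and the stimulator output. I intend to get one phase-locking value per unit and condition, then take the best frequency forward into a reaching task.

That ranking could discard your best frequency. Purkinje cells on opposing walls of a fold are probably excited on opposite half-cycles, so a downstream neuron can fire at two phases 180° apart. These cancel in the ordinary phase-locking value, however precise the firing.

1. Subtract a moving cycle-averaged artifact template and compare spike waveforms across phases. Leftover harmonics or lost spikes can fake two peaks.
2. Plot every unit's phase histogram at every frequency.
3. Most importantly, score the N spike phases θ twice: PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Doubling brings opposite peaks together.
4. Count a unit as responsive when the larger score exceeds a conservative 4.2/√N. Allow for testing five frequencies, and check chance levels using false cycle lengths unrelated to the stimulus or its harmonics.
5. Label responders bimodal when PLV2 exceeds PLV1. Choose your frequency after plotting both tuning curves and the bimodal fraction.

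In anesthetized rats, paired peaks are commonest near the most effective frequencies. Awake macaques may differ, so let your histograms establish the range.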